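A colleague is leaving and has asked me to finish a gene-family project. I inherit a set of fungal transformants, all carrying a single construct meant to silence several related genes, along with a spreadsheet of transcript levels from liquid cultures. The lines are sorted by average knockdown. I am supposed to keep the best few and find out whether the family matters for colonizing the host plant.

What I need is a line in which every target stays low during colonization, and this spreadsheet cannot identify one. Even with constant expression of the construct, a target suppressed in culture can recover inside the plant or climb above wild type. Averaging would conceal that too.

First I will follow wild type in the host to find early and established stages that catch each gene's induction. Next I will inoculate plants with all candidates, wild type and an empty-vector control, in biological triplicate at least. In colonized tissue I will quantify each target and untargeted paralog, using primers outside the inserted fragments and stable references specific to the fungus. Only then will I rank lines, one gene at a time, against wild type from the same harvest.

I cannot predict how likely escape is, because few fungi have been examined. All my lines might fail alike, which would mean a new construct or a narrower conclusion. The culture screen would suffice only for a phenotype scored in that medium.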